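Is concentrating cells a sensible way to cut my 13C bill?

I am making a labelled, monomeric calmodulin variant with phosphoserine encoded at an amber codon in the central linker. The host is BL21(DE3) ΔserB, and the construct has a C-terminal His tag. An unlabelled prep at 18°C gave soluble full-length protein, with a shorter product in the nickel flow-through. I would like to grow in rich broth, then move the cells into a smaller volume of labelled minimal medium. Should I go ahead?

Most people would first try exactly that dense transfer with cool expression, and here it is the right choice.

It goes wrong in hosts lacking release factor 1, such as B95 derivatives. There, near-cognate tRNAs fill the amber site with ordinary residues, so a healthy yield can be mostly unphosphorylated. Those strains need dilute, warm growth in complete labelled medium. Your BL21(DE3) ΔserB retains RF1, so failed incorporation mostly ends the chain. That probably explains your shorter product, which lacks the C-terminal tag and washes through.

Grow your biomass in rich medium with selection, pellet it gently and resuspend it in labelled minimal medium. Include a labelled source of serine, such as a Celtone supplement, because ΔserB cells need it. Let them recover, induce at 18°C and purify on nickel as before.

As routine quality control, check the intact mass and run a Phos-tag gel beside unphosphorylated protein. Divide the shifted signal by the total of both bands to get the phosphorylated fraction. You have no reason to pay for complete medium throughout.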